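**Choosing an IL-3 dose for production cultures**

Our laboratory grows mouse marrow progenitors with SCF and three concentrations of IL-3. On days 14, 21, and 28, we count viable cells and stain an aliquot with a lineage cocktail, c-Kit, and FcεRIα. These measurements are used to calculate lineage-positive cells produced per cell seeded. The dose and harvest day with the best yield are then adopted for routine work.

The usual calculation uses a fluorescence-minus-one (FMO) gate, which cannot reveal nonspecific binding by the omitted antibodies. Accumulating mast cells bind them and stain dimly, so the apparent winner may simply be the culture richest in mast cells.

1. Prepare full-stain, FMO, and isotype tubes for every dose and day, because mast cell content varies. In the isotype tube, keep the whole panel but replace each lineage antibody with a control matched for isotype, fluorochrome, and concentration.
2. Pretreat all three with heparin and Fc block to suppress binding. Use the lowest heparin dose that brings isotype staining near the FMO while preserving fresh marrow positives.
3. Gate above the isotype tube's dim population, even if heparin is unavailable, because this keeps sticky cells out of the yield. Confirm that fresh marrow positives clear the gate.
4. Run another isotype tube without heparin, since the supporting evidence is only qualitative. Excess events should be mainly FcεRIα-positive and decline with treatment.
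5. Rank conditions by viable count × isotype-gated positive fraction ÷ cells seeded. List lineage-negative FcεRIα-positive cells separately so that mast cell overgrowth remains visible.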